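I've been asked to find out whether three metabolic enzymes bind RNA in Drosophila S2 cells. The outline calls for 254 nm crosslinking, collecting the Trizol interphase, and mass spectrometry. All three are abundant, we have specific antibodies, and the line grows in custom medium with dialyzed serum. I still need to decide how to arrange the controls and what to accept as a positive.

Detection would be most people's first worry, but abundant enzymes should be easy to see.

I'm less comfortable inferring a bond from presence in a fraction. Collected material can bring unattached material along, and a blank with little to collect won't mimic that. Cellulose does this when precipitated after grafting: it traps loose polymer particles, which are then measured as grafted.

My loose material would be uncrosslinked enzyme. With human cells, UV raises the amount of free protein at the interphase, so a control extracted by itself is too clean. I can only suspect this in fly cells, but it could hand me three reproducible false positives.

I'll label cells heavy and light, irradiate the heavy ones, and combine equal amounts before extraction. I'll also extract one pair apart, since greater enrichment there would point to the same bias. Before adding protease, I'll reserve equal aliquots for blots with and without RNase, staining for RNA to confirm digestion. An enzyme will count as positive only if RNase increases its band at the normal mass.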